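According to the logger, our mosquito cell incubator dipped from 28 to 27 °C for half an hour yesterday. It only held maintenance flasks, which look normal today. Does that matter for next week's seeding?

No, it doesn't matter, so seed next week as planned. Mosquito cells grow happily at 27 °C, and many labs keep them there routinely. The medium also cools more slowly than the air, so your flasks probably dropped by less than a degree.

Keep to your usual splitting schedule and seeding density. A brief dip like that is most often just someone opening the door, and the incubator would only need attention if the dips became longer or kept happening with the door shut.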